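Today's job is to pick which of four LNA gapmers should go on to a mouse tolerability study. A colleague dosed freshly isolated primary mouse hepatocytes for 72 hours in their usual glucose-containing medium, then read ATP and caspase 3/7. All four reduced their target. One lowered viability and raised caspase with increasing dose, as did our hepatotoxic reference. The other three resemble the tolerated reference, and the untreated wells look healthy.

These signals arise when injury drains a cell's ATP or triggers its death program. Hepatoma lines can blunt both by living on glycolysis, which is why I would dose them in galactose. But these are fresh primary hepatocytes, which already rely on oxidative phosphorylation, and the toxic reference confirms that they respond. I have no reason to change the sugar. I'll normalize to untreated wells, set the cutoff from the references, drop the gapmer that caused damage and advance the other three. The mice will still have to establish tolerability.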